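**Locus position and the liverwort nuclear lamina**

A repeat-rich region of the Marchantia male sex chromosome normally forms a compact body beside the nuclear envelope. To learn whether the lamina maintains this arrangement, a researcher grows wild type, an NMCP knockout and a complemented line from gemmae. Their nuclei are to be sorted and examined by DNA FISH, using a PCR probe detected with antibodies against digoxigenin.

The decisive choice is the formaldehyde concentration, which should start at 0.1% for every line. Firm fixation is the intuitive way to protect nuclei with a defective lamina, yet it can eliminate the knockout's signal while leaving wild type bright. Light fixation allows the decondensed, internal mutant locus to be seen.

Dilute 62.5 µL of 16% stock to 10 mL and fix under vacuum for 30 minutes. Run 0.3% and 1% in parallel on every line, since the evidence for 0.1% is qualitative and confined to one repeat. Select a common concentration that preserves DAPI outlines and labels a large, comparable fraction of intact nuclei. When a line appears empty, signal on 3:1 ethanol and acetic acid spreads shows that the DNA remains and that less formaldehyde is worth trying.

An unchanged wild-type pattern is necessary but cannot exclude damage to the mutant, so also check nuclear dimensions before and after hybridization. Report volume, edge distance and detection rate from samples fixed alike. This advice does not extend to protein immunostaining.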